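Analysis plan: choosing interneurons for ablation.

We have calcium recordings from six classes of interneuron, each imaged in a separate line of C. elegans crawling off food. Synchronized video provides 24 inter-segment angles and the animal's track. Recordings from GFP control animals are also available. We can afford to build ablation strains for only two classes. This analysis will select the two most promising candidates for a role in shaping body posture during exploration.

Candidates will be ranked on their association with undulation and turning, measured separately. These amplitudes tend to move oppositely, so a ranking on total bending could discard the cell most closely tied to a switch between them. Signed averages and phase tests could overlook the same cell if its effect has no preferred side or phase.

1. We will fit principal components, or eigenworms, to pooled wild-type postures that include travel and turning. All six lines will share this basis.
2. From each signed angle vector θ, we will reconstruct undulation with the first two components, u = (θ·e₁)e₁ + (θ·e₂)e₂. The entire remainder, r = θ − u, will represent turning.
3. We will calculate U = Σ|uᵢ|, T = Σ|rᵢ| and total bending, Σ|θᵢ|. The total needs its own calculation because it generally differs from U + T.
4. Before ranking, we will confirm that four components explain roughly 85% or more of the variance, that u forms travelling waves whose frequency follows speed, and that T grows with path curvature. Frames with high T will be screened for faulty midlines.
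5. We will retain forward movement, leaving reversals and pauses for a separate analysis because they can carry large signals themselves.
6. For every class, however weak its overall correlations, we will average the three measures around calcium peaks. Baseline and peak windows will start at one to two seconds and be matched to transient duration.
7. We will shortlist the classes with the largest changes in U or T that hold across animals and exceed those in time-shifted traces and GFP controls.

Opposing changes will count as one finding, since the modes are already inversely related. The approach has neural support from just one neuron, and some classes may show nothing in either mode. Selection will establish association only, as a cell could be sensing posture.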